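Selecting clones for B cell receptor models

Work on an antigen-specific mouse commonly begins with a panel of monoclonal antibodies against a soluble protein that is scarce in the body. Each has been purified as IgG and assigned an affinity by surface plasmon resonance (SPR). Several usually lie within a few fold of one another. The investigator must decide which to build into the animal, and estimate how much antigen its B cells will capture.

An affinity measured on soluble antibody does not necessarily describe the same binding site in a B cell receptor. An apparently weaker clone can capture more antigen and keep it longer, even when the antigen is monomeric and receptor levels match. Use SPR to separate nanomolar from micromolar binders, and settle closer rankings as follows.

1. Express each candidate as membrane immunoglobulin in B cells, with a nonbinding receptor as a control. If the heavy chain is shared, introduce the light chains into IL-7-cultured marrow from RAG-deficient mice carrying that heavy chain.
2. Label surface immunoglobulin with a Fab, which avoids crosslinking, and analyze the same narrow band of expression for every clone.
3. Titrate singly biotinylated antigen from its physiological concentration to saturation. Include the host species' version.
4. Repeat using unlabeled antigen and a noncompeting detection antibody, with rapid washes of fixed duration. Calculate occupancy = (signal − background)/(saturated signal − background). This reflects retention as well as binding.
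5. Load labeled antigen, add excess unlabeled competitor, and sample over time. Fit signal = background + amplitude × exp(−koff × t), and calculate half-life = 0.693/koff.
6. Rank by occupancy near the physiological concentration, with half-life as corroboration. This is the deciding result, and it overrides the SPR order.

To confirm function, preload cells with low-nanomolar biotinylated antigen, crosslink with avidin, and record calcium, using anti-IgM as the positive control. Avoid ranking on responses to high doses of soluble antigen, which can favor a faster-dissociating receptor. Before breeding, transfer cells into the intended strain, since capture can depend on the host. About a week later, stain spleen and draining lymph node cells for bound endogenous antigen.

The evidence for reversed rankings is limited. Isotype, membrane context and SPR error may all contribute, and membrane expression need not strengthen binding. Each panel therefore needs its own cellular measurements.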